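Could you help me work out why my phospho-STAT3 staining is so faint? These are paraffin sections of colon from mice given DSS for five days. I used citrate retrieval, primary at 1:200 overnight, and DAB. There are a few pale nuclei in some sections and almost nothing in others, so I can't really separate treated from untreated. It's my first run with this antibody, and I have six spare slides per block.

My best bet is the citrate retrieval. Assuming this is a Tyr705 antibody, the common clones generally work much better after alkaline EDTA retrieval. I would consider the causes in this order:

1. Retrieval is too mild. Try Tris-EDTA at pH 9 for 20 minutes at 95 to 98°C, then cool for 30 minutes in the buffer. Bake slides at 60°C for an hour beforehand, as high pH can lift sections.

2. Detection is too weak. Try the primary at 1:100 overnight at 4°C in the recommended diluent, with TBS-Tween washes and a polymer HRP reagent. Develop fresh DAB for up to ten minutes, keeping the time identical across groups.

3. The phosphate was lost during collection. Suspect this if staining varies with time to fixation or fades towards the tissue centre. It can't be recovered, so next time flush each colon and get it into formalin within minutes, then fix for about 24 hours.

4. The sections contain little inflammation. Day five DSS injury is patchy and mostly distal, so check your H&E and choose blocks with definite lesions.

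To separate these in one run, take four slides from your most inflamed block and compare citrate with Tris-EDTA, each at 1:100 and 1:200. Use a fifth as a no-primary control with Tris-EDTA. Include a known positive under both retrievals, ideally mouse liver fixed one to two hours after LPS, or commercial control cell pellet slides.

If the positive also fails, suspect the antibody or detection reagents. If it stains well while inflamed colon stays blank, tissue handling is the likely problem. Success looks like crisp epithelial and infiltrating cell nuclei around lesions, with much less in untreated colon. You can then stain the whole cohort together.

Should the signal remain specific but faint, add tyramide amplification. Failing that, blot for phospho-STAT3 and total STAT3 in snap-frozen colon lysed with phosphatase inhibitors.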